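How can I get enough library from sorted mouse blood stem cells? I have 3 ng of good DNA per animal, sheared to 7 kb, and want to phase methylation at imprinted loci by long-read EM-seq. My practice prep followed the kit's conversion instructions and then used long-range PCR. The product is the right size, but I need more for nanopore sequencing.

Most people would add PCR cycles, but that only recopies the strands that are still whole, so you end up sequencing duplicates. You are probably losing templates earlier, when the kit has you denature at 85 °C in 20% formamide. A single heat-induced break between the adapters takes a 7 kb strand out of the library.

Trade some heat for formamide. Elute the cleanup after TET2/BGT in 6.6 µL and mix with 13.4 µL formamide, which makes about 67%. Hold at 80 °C for 10 minutes and put the tube straight on ice. Build the 100 µL deamination in that same tube, as APOBEC copes with the remaining 13.4% formamide. Afterwards, purify, amplify with a long-range enzyme that accepts uracil, and remove short products.

You should get more library, and probably more distinct molecules, although the supporting evidence is narrow. To check, divide a practice sample between the two conditions, keep cycles equal, and compare duplicates and CpG coverage at the same depth. Confirm conversion with unmethylated spike-in DNA.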